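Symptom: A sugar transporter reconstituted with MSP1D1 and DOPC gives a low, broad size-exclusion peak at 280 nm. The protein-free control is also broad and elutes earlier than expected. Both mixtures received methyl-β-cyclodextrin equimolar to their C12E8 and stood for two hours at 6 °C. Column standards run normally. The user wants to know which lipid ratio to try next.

Blaming the lipid ratio would overlook the likelier cause, which is the 6 °C incubation. Cyclodextrin assembles discs poorly in the cold even though DOPC is fluid, probably because lipid exchange cannot keep up with detergent removal. Extending the incubation is not a dependable fix. Keep the ratios and prepare fresh mixtures. Equilibrate them at 30 °C for 5 minutes, add the cyclodextrin, mix, and cool after 10–15 minutes. The control peak should become taller and narrower. The gain for loaded discs is less certain, so check the transporter's peak and function too.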